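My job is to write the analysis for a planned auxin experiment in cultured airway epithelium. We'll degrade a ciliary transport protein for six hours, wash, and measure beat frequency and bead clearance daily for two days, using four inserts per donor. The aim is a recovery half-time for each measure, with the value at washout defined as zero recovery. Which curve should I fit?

Any recovery curve anchored there assumes that the damage peaks when dosing ends. But these are outputs of a structure that the protein maintains. Such outputs can hold up after maintenance stops, possibly on parts already installed, and the protein may take days to come back.

Existing cilia might work almost normally at six hours and falter overnight. I'd then be dividing by a deficit close to zero, getting negative recovery, and perhaps discarding the most informative inserts as failed fits.

The precedent is from worms, where behaviours lag auxin-induced loss by different amounts, so that one declines after washout while another rebounds. For cilia it's an open question, and I can't choose a model until I have each onset. I'll ask for both measures from 1 to 24 hours of unbroken auxin, longer if they stay flat, plus protein levels after the six-hour pulse. I'll express the washout, 24-hour and 48-hour values relative to untreated inserts of equal age. Each measure will be classed as unaffected, recovering, persistently impaired or delayed, and only a recovering one will get a half-time.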